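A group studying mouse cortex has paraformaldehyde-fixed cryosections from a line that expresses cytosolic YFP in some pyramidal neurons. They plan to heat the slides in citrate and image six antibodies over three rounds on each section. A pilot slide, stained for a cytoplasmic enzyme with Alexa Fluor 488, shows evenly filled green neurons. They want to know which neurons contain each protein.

The natural first move is to read green as enzyme, assuming that heating destroyed the YFP. Consider, though, what the camera collects:

Green = specific staining + nonspecific staining + autofluorescence + surviving reporter + earlier dye.

Boiling can quench GFP, yet YFP and DsRed can withstand both boiling and lithium borohydride. The reporter term could therefore supply a neuron's whole signal. Shape cannot separate the terms, because both enzyme and YFP fill the cytoplasm. The procedure follows from isolating each one.

First, measure the reporter term. Image unstained sections before and after your exact treatment, at the staining exposure. A treated non-transgenic littermate gives the autofluorescence baseline.

Second, unless the reporter drops to that baseline, keep targets out of its channel in every round. Here, move the enzyme to far-red and let YFP identify neurons. DsRed would likewise exclude 555 dyes. A demonstrably quenched GFP frees its channel and can be recovered with anti-GFP, applied last because it can resist removal.

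Third, eliminate earlier dye. Lithium borohydride at 1–2 mg/ml for 30 minutes under white light bleaches CoraLite dyes and reduces Alexa Fluor 488 and 647. Alexa Fluor 555 resists, but yields to citrate at 60°C for 20–30 minutes. Test each dye and reimage for carryover.

Fourth, put weak targets early and persistent labels last. If primaries share a host, use secondaries only in round one, then direct conjugates. Align rounds on DAPI.

Finally, accept the enzyme in YFP neurons only if it appears in a separate channel or non-transgenic tissue and vanishes without primary. Include a no-primary slide from the YFP line itself.

The evidence for survival is qualitative, comes from larval zebrafish retina, and varies between laboratories. Your first measurement decides whether it applies to cortex.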